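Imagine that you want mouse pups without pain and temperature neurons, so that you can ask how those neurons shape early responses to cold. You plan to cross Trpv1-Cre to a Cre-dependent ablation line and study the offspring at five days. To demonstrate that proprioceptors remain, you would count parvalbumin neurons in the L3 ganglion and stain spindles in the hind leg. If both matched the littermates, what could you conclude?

Proprioceptors differ molecularly according to the muscle they serve, and they do so before birth. Some of the back subtype express Trpv1 as embryos, so Trpv1-Cre recombines in them. They innervate muscles such as erector spinae and contact the median motor column, with little or no input to the lateral column. The whole back subtype is only about a tenth of proprioceptors at L3-L4. Your matching results would therefore support a claim about the limb and no more.

To go further, cross the driver to Ai14. At five days, look for labeled parvalbumin neurons in thoracic and lumbar ganglia, and for labeled VGLUT1 boutons on ChAT-positive neurons in both columns. If proprioceptors are labeled, the first thing to try is a comparison of ablated pups with littermates for erector spinae endings, median column boutons and T6-T9 counts.

How many cells an ablation kills is unsettled, and even thoracic totals could look normal, because only a subset recombines. So keep your limb checks, and examine the back muscle and median column before you write "proprioceptors are spared."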